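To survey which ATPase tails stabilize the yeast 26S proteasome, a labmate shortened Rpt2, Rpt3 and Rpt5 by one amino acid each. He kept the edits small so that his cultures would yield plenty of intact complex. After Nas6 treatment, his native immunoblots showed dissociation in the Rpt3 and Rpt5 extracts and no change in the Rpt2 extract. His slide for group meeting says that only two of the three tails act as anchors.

The slide goes beyond what his Rpt2 allele can show. Unlike the other two tails, Rpt2 must lose its complete HbYX motif before Nas6 reveals a defect, and that defect is milder. His concern about yield was unnecessary, as strains lacking any one full motif grow and provide sufficient 26S. He should delete the final three Rpt2 residues and rerun treated and untreated extracts with wild type, scoring loss of doubly capped complexes together with release of regulatory particle. Meanwhile, the slide should list Rpt2 as unresolved.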